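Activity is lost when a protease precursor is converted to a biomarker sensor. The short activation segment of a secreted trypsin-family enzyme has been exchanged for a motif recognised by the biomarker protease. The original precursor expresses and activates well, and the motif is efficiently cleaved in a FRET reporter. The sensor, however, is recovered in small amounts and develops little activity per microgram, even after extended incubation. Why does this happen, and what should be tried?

The likeliest explanation is that removing the native segment leaves less activatable precursor, perhaps because it helps folding or presents the cleavage site. Restore it and insert the motif after it, directly before the mature N-terminus, so one cut removes both. Low recovery together with low activity per microgram suggests that much is retained or degraded, and that what escapes is partly misfolded. The FRET result only shows that the motif is cleavable in a flexible reporter.

First, run a digestion time course on a reducing gel beside the original precursor with its own activator, using intact mass if the shift is too small. Compare cells with medium too. The possibilities, in order, are these.

- Misfolding shows up as intracellular retention, disulfide-linked multimers on a nonreducing gel, or aggregates on size exclusion. For trypsinogen, keep the whole propeptide, including the acidic DDDDK. Adding DDDDK upstream of the motif may also help related enzymes, but test it in yours. Preserve any cysteine that links the propeptide to the catalytic domain. Lower the expression temperature and isolate the monomer.

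- An inaccessible site leaves monomeric precursor uncut. Add two to four flexible residues upstream of the motif. The biomarker may also dislike the enzyme's residues after the cut, so retest the FRET reporter with the actual junction.

- A wrong new N-terminus gives cleavage without activity. The mature terminus, usually isoleucine or valine, must insert into the activation pocket, so even one leftover motif residue can abolish activity. Check the design now, because this becomes the leading cause if you transplanted both sides of the cleavage site. Keep only the upstream half.

- Premature activation gives fragments or inhibitor complexes before digestion, particularly with basic motifs. If a catalytic serine to alanine mutant restores yield, the enzyme's own activity is responsible. Remove furin-like sites, harvest earlier and purify cold with a reversible inhibitor.

For the next round, I'd compare your current sensor with the propeptide plus motif version, the same with a short spacer, and its inactive counterpart, recording yield and measuring active enzyme by active-site titration. Check whether the retained segment's activator (enterokinase for DDDDK) still triggers the sensor. If it does and your samples contain it, instead change only the few native residues before the cut. If none works, try another precursor scaffold, or a design in which the biomarker cuts a linker to release a tethered inhibitor.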